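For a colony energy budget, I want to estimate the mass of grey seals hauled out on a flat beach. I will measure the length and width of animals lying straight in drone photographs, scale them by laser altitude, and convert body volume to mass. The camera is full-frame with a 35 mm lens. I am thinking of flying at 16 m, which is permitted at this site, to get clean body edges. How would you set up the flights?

Test heights first, because a 3% scale error becomes about 9% in mass. Cleaner edges need not mean steadier measurements: with a 25 mm Micro Four Thirds rig, straight, still dolphins measure more precisely from 40–50 m than from 16 m. If altitude error is responsible, your seals might show the same pattern.

Photograph a seal-sized board of known dimensions on roughly ten separate hovers each at 16, 30 and 45 m. Calculate each height's mean error and standard deviation, then survey at the least variable height whose mean error you can accept.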